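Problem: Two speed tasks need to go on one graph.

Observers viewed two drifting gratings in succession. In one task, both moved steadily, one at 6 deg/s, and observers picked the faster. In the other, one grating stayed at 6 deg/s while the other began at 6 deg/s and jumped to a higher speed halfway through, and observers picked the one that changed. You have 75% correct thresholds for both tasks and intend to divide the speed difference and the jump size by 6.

Solution: Go ahead. Jump size overstates a threshold when the jump runs from below the constant comparison speed to equally far above it. Observers can then answer by comparing final speeds, which differ by only half the jump.

Your changing grating begins at the comparison speed, so the whole jump equals the difference between the two final speeds. The starting speed is also the right denominator. Plot (final speed − 6)/6 beside (test speed − 6)/6, both at 75% correct, with confidence intervals. The two tasks already share a scale.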